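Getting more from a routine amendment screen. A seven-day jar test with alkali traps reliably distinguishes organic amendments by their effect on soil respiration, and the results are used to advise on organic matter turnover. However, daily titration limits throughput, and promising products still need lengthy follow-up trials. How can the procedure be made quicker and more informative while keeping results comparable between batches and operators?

I'd replace daily titration with conductivity readings of the traps, and add a test of where the CO₂ comes from. Total respiration mostly reflects the amendment decomposing, so by itself it can't support advice about turnover of the soil's own organic matter.

1. Calibrate conductivity against titration. It falls as hydroxide becomes carbonate, so a reading takes seconds, and fixed electrodes can log the whole curve. Control temperature and size the traps to stay less than half spent. Without new equipment, titrate on days 1, 3 and 7 only, provided oxygen lasts.
2. Standardise the setup. For example, use 50 g dry-equivalent soil, sieved to 2 mm and preincubated for a week at 50% water-holding capacity and 25 °C, with amendments at 2 mg C per g.
3. Put blanks, unamended soil and a reference amendment, such as one large lot of ground lucerne, in every batch in triplicate. Chart the reference and repeat batches outside its limits. Overlap old and new stocks when replacing soil or reference.
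4. Get more from each jar. Report the early rate, the late rate and net CO₂ as a percentage of added carbon, then measure final pH and mineral N to reveal net N release or immobilisation.
5. Separate the sources for shortlisted products using ¹³C. A soil with a long C4 history suits most C3-derived amendments. Precipitate trap carbonate with SrCl₂ for analysis, correct for blanks and compare soil-derived CO₂ with the control. Check products for carbonate, which also releases CO₂. If a sugary, N-poor product lowers soil-derived CO₂, microbes may be respiring it while still digesting organic matter for nitrogen. Before advising that it slows turnover, check that gross N mineralisation also falls, using a one-day ¹⁵N pool dilution.
6. Test whether you can stop earlier. Your existing daily records will show whether day three ranks products as day seven does, and which measures predicted the follow-up results. Validate on products left out of that fit.

Run both methods side by side for about three batches with different operators before switching. Expect fewer long trials, but keep them for claims about carbon storage, and for composts and chars that change little in a week.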